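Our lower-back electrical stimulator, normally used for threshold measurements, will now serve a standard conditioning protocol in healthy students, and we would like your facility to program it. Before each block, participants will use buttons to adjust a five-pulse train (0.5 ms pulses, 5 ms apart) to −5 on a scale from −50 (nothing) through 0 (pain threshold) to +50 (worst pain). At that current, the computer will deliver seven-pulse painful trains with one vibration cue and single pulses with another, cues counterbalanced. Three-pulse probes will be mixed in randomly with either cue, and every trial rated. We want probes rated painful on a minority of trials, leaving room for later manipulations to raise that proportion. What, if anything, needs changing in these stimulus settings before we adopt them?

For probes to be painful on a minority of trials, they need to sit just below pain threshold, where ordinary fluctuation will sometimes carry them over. On paper you have two margins, a target of −5 and a cut from five pulses to three. Both depend on a current feeling the same when participants set it themselves as when it arrives unannounced, with a painful train possible on any trial. People often find a stimulus milder when they control it, so your calibration may let them choose more current than the probes can bear.

Nothing in the settings reveals how large that effect is, and it took experimental measurement to show that it can swallow both margins. Probes set this way tend to hurt well over half the time, even with frequent recalibration. This rests on little evidence, and control is only one proposed explanation, but I would expect you to have too little room for an increase.

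I would have us program two-pulse probes, retaining your calibration and conditioning trains. This weakens the probe without taking current away from the seven-pulse stimulus. Two pulses are not a validated fix, so first run several volunteers through the real randomized sequence and tally painful probe ratings by cue and block. Adopt the settings once that proportion is clearly below half but above zero, moving the target towards −10 if it remains too high.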